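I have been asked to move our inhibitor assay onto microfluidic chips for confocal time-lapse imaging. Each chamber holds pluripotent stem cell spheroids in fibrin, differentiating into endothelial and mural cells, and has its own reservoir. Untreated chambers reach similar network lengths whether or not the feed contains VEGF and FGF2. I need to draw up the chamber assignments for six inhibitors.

One feed would save chambers, but equal lengths can hide different origins. Supplements favor outward sprouts, while unsupplemented vessels start within spheroids, and an inhibitor may eliminate vessels under just one feed. So each inhibitor gets both basal medium and medium with 50 ng/mL VEGF plus 20 ng/mL FGF2 in the same run. I will compare it with vehicle on the matching feed and count hits from either. Since this is unproven on our chips, I will first check the early frames for extra sprouting with supplements.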